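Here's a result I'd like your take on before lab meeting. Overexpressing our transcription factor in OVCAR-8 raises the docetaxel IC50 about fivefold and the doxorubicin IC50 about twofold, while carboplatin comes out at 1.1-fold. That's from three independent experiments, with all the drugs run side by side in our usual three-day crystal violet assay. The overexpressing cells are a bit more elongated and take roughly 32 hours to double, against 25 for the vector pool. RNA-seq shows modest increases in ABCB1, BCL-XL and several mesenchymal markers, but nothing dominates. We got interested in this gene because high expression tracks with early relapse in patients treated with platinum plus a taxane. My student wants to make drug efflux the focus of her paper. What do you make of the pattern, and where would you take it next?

Efflux is plausible, but I wouldn't build the paper around it yet. Docetaxel and doxorubicin are ABCB1 substrates and carboplatin isn't, so the pattern fits. However, three days can reveal taxane resistance yet miss substantial carboplatin resistance, probably because carboplatin kills slowly and doomed cells still stain. OVCAR-8 also normally expresses very little ABCB1, and a modest increase could still be negligible, so check absolute counts.

The main rival is slower growth. Your cells complete about 2.3 doublings against 2.9, which can inflate IC50s, especially for a taxane, though I doubt it explains the whole fivefold shift. BCL-XL is the other good candidate, since it helps cells survive mitotic arrest.

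First, run carboplatin for 72 and 120 hours in parallel, adding lower doses and seeding so controls keep growing. A late shift that survives growth correction and holds in a colony assay would point beyond ABCB1.

I'd also repeat the curves with and without about 100 nM tariquidar, adding a day-zero plate to both experiments for growth-rate-corrected (GR) values. If tariquidar closes the gap, confirm with rhodamine 123 efflux and ABCB1 knockout, and your student has her focus, provided carboplatin still shows no shift. If GR correction closes it, proliferation is the main explanation. If the shift survives both, try the BCL-XL inhibitor A-1331852 in both pools, looking for greater sensitization in the overexpressers. Failing that, pursue the broader mesenchymal state, using live imaging to see whether cells avoid mitotic arrest or survive it.

Whichever wins, reproduce it in a second line and knock down the factor in a naturally high expresser. At lab meeting, I'd present this as taxane resistance with the mechanism open, and no carboplatin difference detected at 72 hours, with longer exposures untested. Early relapse could also reflect aggressive disease or stromal expression.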